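A piece of chick retina that ignores flashes of light is easily written off as insensitive tissue. The fault may lie in its outline. Cut corners tend to start a spreading wave of depolarisation, probably through minor injury, which suppresses responses far from the edge. Physiologists therefore cut rounded pieces. The wider point is that a quiet specimen may have been quietened by its preparation.

Exercise.

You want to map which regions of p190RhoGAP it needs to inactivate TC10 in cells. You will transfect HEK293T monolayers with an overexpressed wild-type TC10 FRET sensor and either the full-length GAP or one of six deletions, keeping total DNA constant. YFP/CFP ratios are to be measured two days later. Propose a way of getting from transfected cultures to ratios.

Solution. The unspecified step could involve moving live cells out of their surroundings, and cells may respond to such a move before any instrument sees them. Harvesting would be the counterpart of cutting the retina, and a low ratio the counterpart of its silence. If the ratio were already low without added GAP, functional and crippled deletions would be indistinguishable, leaving no map.

That is what trypsinization does to this particular sensor, sending it from almost full activity to baseline. Whereas isolated retina has to be cut somehow, these cells need never be lifted. Grow them on coated, clear-bottomed plates and read the attached layers from below at several positions per well. Check that sensor alone lies close to an active mutant sensor, and that full-length GAP pulls it towards an inactive one. Then compare deletions over at least three independent transfections. If you later map an activator (a GEF), trypsinize on purpose and look for an increase.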